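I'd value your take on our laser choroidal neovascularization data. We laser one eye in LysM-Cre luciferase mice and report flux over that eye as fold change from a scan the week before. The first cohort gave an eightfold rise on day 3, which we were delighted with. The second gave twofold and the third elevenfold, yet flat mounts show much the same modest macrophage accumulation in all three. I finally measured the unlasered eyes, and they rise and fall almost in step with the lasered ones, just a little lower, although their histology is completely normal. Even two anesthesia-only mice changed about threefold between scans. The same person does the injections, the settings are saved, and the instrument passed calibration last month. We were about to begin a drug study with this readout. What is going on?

Your readout is most likely dominated by scan-to-scan variation in whole-animal signal, with the lesion adding little. Background in these mice is high and shifts between sessions, so you need the contrast between eyes within each scan. The fellow eyes and anesthesia-only mice show this, so hold the drug study for now. I'd consider these causes, which compound each other.

1. Background myeloid signal probably swamps the lesion. LysM labels neutrophils and macrophages in blood, periocular tissue, skin and skull marrow, while a few burns recruit few cells behind pigment that absorbs light. Dilate the pupils, shield the ears and snout, and use a tight ROI and identical side views for each eye.

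2. Luciferin exposure probably varies. Intraperitoneal absorption is erratic even in practiced hands, and different preparations can shift whole cohorts. Use one lot at 150 mg/kg subcutaneously, standardize warming and anesthesia, and image every two minutes through the peak. Some variation may remain.

3. A single dim baseline magnifies the error. Check whether the elevenfold cohort simply started lowest, and stop reporting fold change.

Start with your existing images. Plot raw flux for both eyes and the fur on top of the head. If everything moves together, the variation is systemic. Then calculate (lasered eye flux minus fellow eye flux) / fur flux within each scan, which cancels much of it. It should be near zero at baseline and in anesthesia-only mice, and rise similarly in all three cohorts.

Next, pilot the revised protocol in about six mice, with three baseline scans and a day 3 scan followed by flat mounts. Before fixing, image the freshly excised globes with periocular tissue removed, since a difference appearing only then suggests masking. Keep imaging only if the contrast in live mice tracks histology and your expected drug effect is detectable against baseline variation. Watch fellow eye and fur flux too, since a systemic drug could change them.

With the eyes so close in brightness, imaging may well fail that test, and a more specific Cre driver won't necessarily give better contrast. In that case, run the study on Iba1 or F4/80 flat mounts at day 3 and isolectin lesion area at day 7, averaging lesions within each mouse.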